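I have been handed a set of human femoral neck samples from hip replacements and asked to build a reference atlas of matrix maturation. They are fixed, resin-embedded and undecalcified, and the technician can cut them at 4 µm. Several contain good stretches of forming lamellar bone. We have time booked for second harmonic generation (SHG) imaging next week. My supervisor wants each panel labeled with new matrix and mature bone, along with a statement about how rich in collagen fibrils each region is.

I should label every panel from a mineral map of the very section used for SHG, and expect deep osteoid to be the brighter region. If I equated brightness with fibril density, I would reverse the labels. Deep osteoid has few fibrils, but its molecules apparently have enough order to give a strong signal, while mineral may attenuate the signal from bone.

I will image unstained sections at 910 nm, collecting at 450–460 nm, with both regions in each frame. The gain must be set on the osteoid so that it does not clip.

Those sections then go for calcium and phosphorus mapping. Sending spare sections would be convenient, but a variable band around 8 µm wide cannot be located reliably from its neighbor. Osteocyte lacunae will be my registration landmarks. Forcing the outer edges together would drag the osteoid onto the mineral.

A bordering band with SHG and little or no mineral gets a provisional deep osteoid label. When I rotate crossed polarizers, it should show birefringent bands continuous with the lamellae. Any superficial osteoid should lack them. Goldner trichrome on neighboring sections may help, showing the deep layer red and fibrillar regions blue-green. Some forming surfaces may have no deep layer.

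For adjacent regions with similar lamellar orientation, I will calculate (osteoid intensity − background)/(bone intensity − background), keeping the roughly 10 µm calcium gradient separate. I expect values above one, but the evidence is thin and I must establish the size across our donors.

The fibril statements need transmission electron microscopy. Small-angle X-ray scattering should show oriented scattering without the 67 nm reflection, but mineral strengthens that reflection, so absence alone proves little.

Lastly, I could decalcify and reimage one section to probe attenuation. My captions will not extend the pattern to woven bone, superficial osteoid, thick specimens or decalcified tissue.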